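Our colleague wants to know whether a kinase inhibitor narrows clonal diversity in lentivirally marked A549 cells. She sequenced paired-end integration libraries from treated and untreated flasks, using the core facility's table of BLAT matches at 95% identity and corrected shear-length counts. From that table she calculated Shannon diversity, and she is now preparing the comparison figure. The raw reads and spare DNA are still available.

Shannon diversity, H = −Σpᵢ ln pᵢ, depends heavily on measuring any dominant clone correctly. If a resistant clone's flank disagrees with the reference, the identity cutoff can discard almost all its reads. The remaining fractions are rescaled, and a flask that has been taken over looks diverse. Exhaustion of shear lengths pushes H upward too, since correction does not fully restore large clones.

She should rebuild the table before drawing the figure. That means running BWA-MEM without an identity cutoff, keeping reads with at least 60 aligned bases and an exact first three genomic bases, and requiring high mapping quality in repeats. She should exclude ambiguous hits from the fractions and combine positions within about seven bases.

Each pᵢ is then the site's distinct unique molecular identifiers divided by their total across sites. If the libraries lack identifiers, she should compare H from reads and fragments, remembering that PCR can distort reads.

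Evidence beyond one cell line is lacking, so she should check recovery of known A549 clones and their dilutions, then recalculate H with identical settings for every flask.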